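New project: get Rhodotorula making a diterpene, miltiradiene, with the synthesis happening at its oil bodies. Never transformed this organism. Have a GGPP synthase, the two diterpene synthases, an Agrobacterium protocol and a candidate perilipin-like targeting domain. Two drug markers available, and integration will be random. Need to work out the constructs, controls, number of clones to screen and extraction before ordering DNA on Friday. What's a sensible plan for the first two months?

I'd establish production first, then test targeting. Order three constructs, codon-optimised for Rhodotorula, with native promoters such as GPD1 and TEF1 and any plastid transit peptides removed. Put GGPP synthase on marker one. On marker two, put the fused diterpene synthases with or without the targeting domain. Add a domain-GFP control, and epitope-tag the enzymes.

Leave GGPP synthase unanchored for now, since anchored proteins may compete for droplet surface. That doesn't always cost yield, so test any later double-anchor strain against your best single.

Spend weeks 1 to 3 on kill curves, transformation and checking GFP against Nile red. Transform a good GGPP synthase clone in weeks 4 and 5, then screen 24 clones per construct in low-nitrogen medium, since insertion site strongly affects expression. Compare distributions, with the parent as your blank.

Bead-beat pellets in hexane with an internal standard and run GC-MS, counting the oxidation product abietatriene too. Skip dodecane overlays, which draw product out of cells.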